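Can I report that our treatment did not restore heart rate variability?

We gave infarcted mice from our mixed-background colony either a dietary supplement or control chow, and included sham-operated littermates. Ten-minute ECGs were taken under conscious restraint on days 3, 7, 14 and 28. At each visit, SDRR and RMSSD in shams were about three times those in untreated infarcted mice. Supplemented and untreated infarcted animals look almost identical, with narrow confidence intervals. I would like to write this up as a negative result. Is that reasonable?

Yes, that reading is reasonable. A flat result from restrained mice deserves suspicion when healthy animals have hardly any variability to lose. This happens on the C57BL/6 background, where infarction may barely change SDRR or RMSSD, leaving no deficit for a treatment to correct. One would then choose a background by its baseline in the same apparatus. C57BL/6 × 129 F1 hybrids, for instance, begin three to four times higher and can decline by some 60–80%, although about half die after infarction.

Your shams, however, sit threefold above your untreated infarcted mice. Your colony plainly has variability to lose, and a recovery would have had room to show. Continue with the ordinary write-up.

1. Confirm that recording length, acclimatisation and the removal of artefacts and ectopic beats were the same in all groups, preferably with the analyst blinded.

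2. Analyse each readout with a repeated-measures model containing group, day and their interaction. The mouse is the experimental unit, unless diet was assigned by cage, in which case include cage as well.

3. Present the sham versus untreated comparison first. The effect of infarction is not consistent across laboratories, so check its confidence interval and let readers see that it holds in yours.

4. Give the supplemented versus untreated difference with its interval. If the upper limit is below the smallest benefit you consider worthwhile, say that the data argue against a benefit of that size.

5. List deaths, exclusions and infarct sizes for each group so that readers can judge whether the survivors are comparable.

6. Include heart rate as a descriptive result, without treating it as a direct measure of autonomic tone.

Conclude that the supplement did not appreciably restore these two measures at this dose over four weeks. You do not need another cohort in a different strain to support that statement.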